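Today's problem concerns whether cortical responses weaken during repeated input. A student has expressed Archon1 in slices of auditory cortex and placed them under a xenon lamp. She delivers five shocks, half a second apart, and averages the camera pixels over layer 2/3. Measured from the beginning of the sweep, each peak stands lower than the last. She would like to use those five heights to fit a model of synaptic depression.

Before she fits anything, ask what she would see with the stimulator off. You may say that Archon1 hardly bleaches. But that reputation was earned in individual cells under intense red lasers. Her lamp excites it poorly, and she collects the whole tissue's glow. Such recordings can be dimmer and fade faster than those with ArcLightD or chi-VSFP, losing several percent in a few seconds. That can exceed a response, so identical peaks would look depressed.

The evidence is narrow, and fading autofluorescence is only a suspected cause, so she must measure her own drift. In each field she records sweeps without shocks, keeping the light and duration the same. From the raw traces she calculates 100 × (F_start − F_end) / F_start, noting brightness and absolute loss. Unlabeled slices tell her what background contributes.

She then subtracts the unstimulated trace from the stimulated one and divides by resting fluorescence. Finally, she checks that this correction flattens a separate unstimulated sweep. Only a decline larger than what remains there belongs in her model.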